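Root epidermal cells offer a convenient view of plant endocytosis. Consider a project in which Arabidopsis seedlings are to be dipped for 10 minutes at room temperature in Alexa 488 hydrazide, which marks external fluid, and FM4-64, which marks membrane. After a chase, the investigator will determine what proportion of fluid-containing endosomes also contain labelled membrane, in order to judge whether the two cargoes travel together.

Such a proportion can depend strongly on the staining schedule. In Chara branchlet internodes, a brief warm exposure to this pair gives detectable FM4-64 in fewer than three fifths of Alexa-positive endosomes. Extended loading in the cold, followed by a warm chase, raises that to over nine tenths. Spots of one colour after a quick dip are therefore insufficient evidence that cargoes separate.

Begin with the Chara procedure. Immerse the roots in 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together for 45 minutes on ice. Rinse, leave them for about 40 minutes at room temperature, and record the percentage of Alexa-positive puncta that also show FM4-64.

Imperfect overlap between FM dyes and other endocytic markers occurs beyond Chara, but the size of the benefit in roots is unproven. Check it against seedlings loaded warm for 10 minutes and for 45 minutes, with rinsing, chase and imaging unchanged. Count both types of single-labelled punctum in each cell, and use these three groups to separate the effects of duration and temperature before interpreting the cargoes' paths.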